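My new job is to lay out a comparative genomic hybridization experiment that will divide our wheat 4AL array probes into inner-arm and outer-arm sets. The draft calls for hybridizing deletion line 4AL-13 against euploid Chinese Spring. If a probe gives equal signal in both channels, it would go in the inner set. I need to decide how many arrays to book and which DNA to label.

Equal signal only tells me the sequence is there. In 4AL-13, some sequence from near the tip is there too, so the draft would pull any probes for it far toward the centromere. I should label the full deletion series, plus euploid, arm-specific and nulli-tetrasomic DNA lacking 4A. Nor can I just sort the lines by published fraction length, which gets several distal breaks out of order. I'll arrange them so their probe losses nest. I'm booking arrays for the panel, and a probe joins the inner set only when 4AL-13 and all less deleted lines keep its signal.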